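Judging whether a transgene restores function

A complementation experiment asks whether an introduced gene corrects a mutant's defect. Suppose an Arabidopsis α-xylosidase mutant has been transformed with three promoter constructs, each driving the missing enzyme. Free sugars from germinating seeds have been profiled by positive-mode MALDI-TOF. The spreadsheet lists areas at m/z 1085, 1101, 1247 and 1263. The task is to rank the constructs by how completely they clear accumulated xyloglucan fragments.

The peaks form two pairs spaced 16 Da apart, and they come from tissue in which free xyloglucan fragments can be heavily oxidized. Each upper peak could reflect potassium replacing sodium (+15.974 Da) or an added oxygen (+15.995 Da). Routine MALDI-TOF cannot separate these. Summing a pair can conceal a distinct product, while following only the lower peak can make a line full of oxidized sugar appear rescued.

Before ranking, analyze the extracts by liquid chromatography with high-resolution negative-mode electrospray. Measure the metal-free [M−H]⁻ ions at 1061.341 and 1223.394, together with their oxidized counterparts at 1077.336 and 1239.389. Fragment both counterparts. An extra oxygen on the reducing-end hexose turns its normal 120 Da cross-ring loss into 136 Da. Assignments lacking usable fragments remain tentative.

Next, divide each area by that of sucrose, provided sucrose is stable across lines. Rank the constructs by how closely both forms approach wild-type levels. Compare each form only with itself, because oxidized sugars may ionize more efficiently and a molar total would require standards.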